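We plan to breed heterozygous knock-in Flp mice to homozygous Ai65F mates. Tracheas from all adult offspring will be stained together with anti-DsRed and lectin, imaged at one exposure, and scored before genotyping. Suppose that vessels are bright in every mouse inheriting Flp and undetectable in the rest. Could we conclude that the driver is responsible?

Observer bias would be the common objection, but you score before knowing genotypes. A subtler question is whether something nominally off is really off, since leftover activity can pass for signal. In reaching experiments, for instance, people asked to stop aiming probably keep doing it slightly, which gets mistaken for unconscious learning.

Ai65F can indeed label tracheal, bladder and gut vessels without Flp, so such labeling ordinarily counts as probable background. But that explanation needs vessels to be red in mice carrying only the reporter. With a homozygous parent, all your offspring carry one copy, so your dark animals are exactly those mice, examined in the same organ under the same conditions.

So yes, that result would show driver-dependent labeling. Report it as such, and go on as usual to ask whether it reflects current or earlier expression.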